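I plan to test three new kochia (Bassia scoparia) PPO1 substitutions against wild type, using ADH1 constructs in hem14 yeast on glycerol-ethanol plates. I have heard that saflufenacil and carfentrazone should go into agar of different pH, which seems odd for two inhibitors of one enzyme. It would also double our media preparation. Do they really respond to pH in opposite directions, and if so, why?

Yes, they do. In that yeast, saflufenacil suppresses growth more at pH 3 than at pH 6, and carfentrazone suppresses it more at pH 6.

Saflufenacil is a weak acid, so more of it is uncharged in acidic agar. Easier passage into the cell is one candidate explanation, alongside changes in how well it dissolves, how long it lasts or how fast it is pumped out. What turns carfentrazone the other way is still a puzzle.

The extra medium is worth making, since a weakened herbicide can let wild type grow and conceal a resistant substitution. With 100 mM stocks in DMSO, add saflufenacil at 5 mL per liter to pH 3 agar and carfentrazone at 1 mL per liter to pH 6 agar. The resulting 500 and 100 µM nearly abolish wild-type growth and spare resistant variants. They are about 600 and 200 times the enzyme IC50s, and you might get away with less, especially of carfentrazone.

Make both media with solvent controls, try wild type first, and judge your three substitutions only on plates that stop it.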